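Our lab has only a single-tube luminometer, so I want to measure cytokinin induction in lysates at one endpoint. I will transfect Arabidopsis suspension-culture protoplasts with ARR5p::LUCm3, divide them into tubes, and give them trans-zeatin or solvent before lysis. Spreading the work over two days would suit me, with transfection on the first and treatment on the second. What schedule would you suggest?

Treat on the day you transfect, seven hours after the washes. That matches the live-cell schedule of luciferin at 6 hours and hormone an hour later. In live readings from cultured Arabidopsis protoplasts, this reporter glows more strongly after a night's rest yet loses most of its response relative to background. You should not count on lysis to bring that contrast back.

Start early with two or more independent transfections, enough for at least four solvent and four hormone tubes per harvest. Set up a positive control with a type-B response regulator as well, since induction of the reporter alone is modest, and use empty vector to match DNA amounts.

At 6 hours, lyse baseline aliquots to see that paired samples agree. At 7 hours, add 1 µM trans-zeatin or solvent. In your format, the luciferin comes with the assay reagent after lysis. On the first run, harvest at a few times within the next 10 hours to choose an endpoint, and report both the ratio and the difference between hormone and solvent readings.

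Plan for one long day.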